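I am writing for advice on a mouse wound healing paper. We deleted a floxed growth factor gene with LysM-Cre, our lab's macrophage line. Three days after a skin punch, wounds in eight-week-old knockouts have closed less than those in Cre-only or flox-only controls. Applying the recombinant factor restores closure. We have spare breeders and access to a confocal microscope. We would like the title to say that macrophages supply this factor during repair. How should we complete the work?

Your title depends most on which cells have undergone recombination in a day-three wound. LysM-Cre is also active in neutrophils and monocytes, and both enter injured skin in large numbers. Slow closure could reflect loss of the gene in any of these populations. Your genotype controls cannot distinguish them. Nor can the rescue, because a secreted factor can work without coming from its normal source.

I would proceed as follows.

1. Breed your Cre stock to a Cre-dependent nuclear reporter, so that crowded cells can be counted individually.
2. Match the original age, diet, housing and wound site, and collect tissue on day three. Add an earlier day, since cells that have already disappeared could have affected closure. Uninjured skin and cultured macrophages cannot substitute for these samples.
3. Image sections spanning the whole wound, scoring the bed and margins separately.
4. Classify cells with the reporter hidden. Use nuclear shape and a marker panel, including Ly6G for neutrophils and F4/80 with Ly6C to help distinguish macrophages from monocytes.
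5. Work out each type's coverage by dividing its reporter-positive cells by its total. Work out specificity by dividing reporter-positive macrophages by all reporter-positive cells.
6. Check deletion of your own allele in sorted populations, because floxed loci differ in how readily they recombine.
7. State that the gene is required in LysM-Cre-targeted cells, and name all the types that are substantially labeled in these wounds.
8. To narrow the claim, repeat the deletion with lines that separate those types, checking each in wounds in the same way.

Finding labeled neutrophils would make them candidates without proving that they contribute. A delay that persists when macrophages lose the gene and the other populations keep it would support your title. Without that evidence, use "myeloid cells," provided your counts bear it out.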